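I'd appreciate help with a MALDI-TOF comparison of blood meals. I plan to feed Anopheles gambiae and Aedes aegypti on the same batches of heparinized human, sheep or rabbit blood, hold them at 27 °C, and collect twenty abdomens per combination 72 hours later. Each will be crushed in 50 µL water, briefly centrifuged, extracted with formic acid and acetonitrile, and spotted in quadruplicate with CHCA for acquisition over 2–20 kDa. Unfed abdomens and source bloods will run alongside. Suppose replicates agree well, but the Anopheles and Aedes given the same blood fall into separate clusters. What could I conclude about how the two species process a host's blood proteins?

The 72-hour collection is the deciding detail. At 27 °C, both species will have largely or completely digested the meal, and their abdomens will be full of developing eggs. Your spectra will be dominated by mosquito tissue and egg proteins, so the species should cluster separately even if they process blood identically. Unfed abdomens cannot fully correct for this because they lack mature eggs.

You could therefore conclude only that the abdominal profiles differ. To compare digestion, sample at roughly 1, 6, 12, 24 and 36 hours, dissect out the blood bolus, and follow peaks matched to the source blood, such as globin chains near 15–16 kDa, confirming fragments by MS/MS.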